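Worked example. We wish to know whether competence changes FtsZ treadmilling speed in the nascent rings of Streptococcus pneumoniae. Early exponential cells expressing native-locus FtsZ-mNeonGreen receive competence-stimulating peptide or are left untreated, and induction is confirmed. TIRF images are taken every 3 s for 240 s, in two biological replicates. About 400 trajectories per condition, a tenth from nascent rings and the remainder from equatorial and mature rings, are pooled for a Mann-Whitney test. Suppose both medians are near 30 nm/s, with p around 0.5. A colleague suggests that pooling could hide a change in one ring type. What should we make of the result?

With matching medians, hundreds of trajectories and confirmed induction, the obvious reading is that competence leaves FtsZ treadmilling unchanged. That is reasonable for the pooled population.

Our question, however, concerns nascent rings, which supply only about 40 of the 400 trajectories per condition. The colleague's objection matters if a substantial change in those 40 could leave the pooled result looking as it does.

For a rough illustration, assume that speeds have a standard deviation of 8 nm/s and that competence slows nascent rings by 20%, from 30 to 24 nm/s. The pooled mean would fall by only 0.6 nm/s, and the median by a similar amount. The standard error of the difference between the pooled means is also about 0.6 nm/s, so the test would usually miss the change, and a p value near 0.5 would be unremarkable. Even halving the nascent speed would move the pooled median by only about 1 nm/s, because the other nine tenths of the trajectories hold it in place.

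We should therefore classify the rings by consistent criteria, blind to treatment, and compare nascent rings directly, reporting the speed difference and its confidence interval for each replicate. With 40 independent trajectories per condition, the standard error would be roughly 1.8 nm/s, so a 6 nm/s change should be visible. Trajectories from the same cell or culture are not fully independent, though, and a firm conclusion would need more nascent rings and at least a third biological replicate.

The colleague is right. The result argues against a large general change in speed, but whether competence alters treadmilling in nascent rings remains unanswered until they are analysed separately.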